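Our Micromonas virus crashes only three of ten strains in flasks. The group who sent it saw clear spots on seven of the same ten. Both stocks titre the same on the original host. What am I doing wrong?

Probably nothing. Host range depends partly on the assay, and spot tests often give broader ranges than flasks. Equal titres on the original host say little about the other strains, since a very susceptible host tends to lyse either way.

There are three likely explanations for the four that disagree:

- Infection is real but shows only on plates. It may be inefficient in liquid, or resistant cells take over, so the flask never crashes. Virus numbers may still rise.
- The spots reflect high-dose killing or something inhibitory in the lysate. Clearing will vanish on dilution without giving individual plaques.
- Your cultures differ from theirs in condition or have acquired resistance. Use exponential cells under their light and temperature, and request their cultures if your lawns don't match theirs.

I'd test all ten in flasks and soft agarose side by side, using the same lysate and starter cultures. Spot a tenfold series beside a virus-free 30 kDa filtrate of the lysate, and read after a week. Single plaques at high dilution show propagation. Ask whether they saw those too.

In flasks, run the four plus the original host at about 0.1 and 10 infectious units per cell, with uninfected and virus-only controls. Follow fluorescence daily for about fifteen days, and measure free virus at days 0, 3, 7 and 15 by cytometry or titration on the original host. A tenfold rise shows replication even in a green flask, and is easiest to see at the low dose.

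Record plate lysis, liquid lysis and virus production separately, and call repeatable disagreements assay-dependent, since both labs may be right.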